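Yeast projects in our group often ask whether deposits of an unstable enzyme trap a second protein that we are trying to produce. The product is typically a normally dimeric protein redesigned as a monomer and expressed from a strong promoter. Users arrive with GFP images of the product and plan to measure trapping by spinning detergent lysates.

1. Fractionate yeast expressing only the product, with tag, strain, expression, timing and detergent unchanged. Some monomers sediment unaided: untagged SOD1 F50E/G51E folds well when purified, yet approaches aggregation-prone A4V in insolubility after 48 hours of HEK293FT overexpression. Yours may or may not.
2. Compute pellet signal over supernatant signal beside wild-type and aggregating standards. Pelleting can report trapping only from a baseline near wild type.
3. Do not substitute GFP images for this check. That human SOD1 monomer also looks soluble when fluorescently tagged, because imaging does not measure detergent solubility.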